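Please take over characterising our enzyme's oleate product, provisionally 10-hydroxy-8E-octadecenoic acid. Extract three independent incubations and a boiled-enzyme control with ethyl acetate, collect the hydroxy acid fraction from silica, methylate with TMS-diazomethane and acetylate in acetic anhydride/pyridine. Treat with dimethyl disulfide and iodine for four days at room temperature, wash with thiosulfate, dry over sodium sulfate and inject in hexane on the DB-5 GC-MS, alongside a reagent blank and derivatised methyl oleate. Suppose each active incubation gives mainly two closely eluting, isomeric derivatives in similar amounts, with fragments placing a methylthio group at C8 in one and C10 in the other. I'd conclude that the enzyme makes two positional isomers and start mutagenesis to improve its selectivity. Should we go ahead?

The mass spectra would locate sulfur in the derivatives, so I need to work out how it got there. Ordinary dimethyl disulfide addition puts two methylthio groups across a double bond. For the proposed product, that should give an 8,9-bis(methylthio) compound retaining its C10 acetate. A pair of isomers with methylthio at either C8 or C10 suggests different chemistry.

Contamination or oleate autoxidation could supply extra compounds, and autoxidation does oxygenate both C8 and C10. However, it should also give C9 and C11 products and appear in the boiled control, while the blank covers reagent peaks. Leftover oleate should mostly be removed on silica and would match the standard's 9,10 adduct. Diastereomers could explain two close peaks, but not different sulfur positions.

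The concern that survives is that acetylation turns this product into an allylic acetate. During four days with iodine, acetate could leave to give an allylic cation spanning C8 to C10. Sulfur could then attack either end, producing the 10-methylthio-8-ene and the 8-methylthio-9-ene. Both ends carry similar alkyl chains, so I would expect roughly equal amounts. A perfectly selective enzyme could therefore give exactly this pair in every incubation. Methyl oleate has no allylic leaving group and the boiled control lacks the product, so neither would expose the rearrangement.

I would hold the mutagenesis and make one change: locate the hydroxyl by hydrogenating an unacetylated portion of the methyl ester under mild conditions and running its trimethylsilyl ether on GC-MS. Cleavage beside that carbon should give ions at m/z 273 and 215 for the 10-hydroxy compound, versus 245 and 243 for the 8-hydroxy compound. Only substantial amounts of both would justify engineering selectivity. I am quite confident that the original procedure risks creating the two isomers, although a real mixture remains possible.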